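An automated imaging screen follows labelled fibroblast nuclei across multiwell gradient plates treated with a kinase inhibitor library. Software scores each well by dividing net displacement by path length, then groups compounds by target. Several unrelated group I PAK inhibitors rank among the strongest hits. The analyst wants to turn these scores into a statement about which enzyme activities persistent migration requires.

Normally, concordant compounds establish a requirement, but this assumes inhibition only removes function. Inhibited PAK still binds partners and apparently accumulates as a PI3K-stimulating scaffold. Each score therefore mixes lost catalysis with possible excess signalling, as would a kinase-dead mutant's.

Separating them requires suppressing PI3K. Compare gradient-induced persistence under both inhibitors with that under PI3K inhibition alone, which must preserve the response. A remaining gap supports a catalytic requirement, whereas rescue argues against it.

Because laboratories report differing outcomes, including lowered phospho-AKT in some cancer lines, first examine phospho-AKT and cortactin rings in the screened cells.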